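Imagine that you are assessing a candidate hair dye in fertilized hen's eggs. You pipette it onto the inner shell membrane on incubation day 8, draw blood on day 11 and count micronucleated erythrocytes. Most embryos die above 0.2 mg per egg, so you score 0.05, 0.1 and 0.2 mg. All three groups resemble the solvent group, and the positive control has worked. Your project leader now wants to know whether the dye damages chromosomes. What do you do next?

Find the dose limit afresh, using a single application on day 9. Do this whenever strong toxicity holds you below 1 mg per egg and micronuclei have not risen. A day-8 embryo can die at a dose too small to induce them, so your flat counts may be a false negative. Benzo[a]pyrene behaves this way. One day later, embryos may tolerate roughly two to ten times more.

For our dye, then, take the range-finder beyond 2 mg, solubility permitting. If you reuse the old doses, you throw away the benefit. Choose at least three doses, up to the highest that leaves 40% or more of the embryos alive, and include solvent and positive controls. Still draw blood on day 11, scoring 1,000 erythrocytes in each of six viable eggs per group.

Could you spread the dye over days 8, 9 and 10? You might get more in, but that has no demonstrated advantage for detection.

Support for day 9 comes from few compounds, and the extra tolerance is unexplained, so keep starting your unknowns on day 8.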